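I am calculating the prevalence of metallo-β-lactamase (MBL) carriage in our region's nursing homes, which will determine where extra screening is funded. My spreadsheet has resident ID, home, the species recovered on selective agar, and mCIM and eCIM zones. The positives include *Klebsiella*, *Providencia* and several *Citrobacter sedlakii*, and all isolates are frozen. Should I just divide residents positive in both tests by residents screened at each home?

**Best answer:** Counting every double positive is customary, but it can put people without an MBL into your numerator. *C. sedlakii* has a chromosomal serine enzyme, SED-1, that appears able to break down meropenem at the mCIM's very high cell density. EDTA possibly reverses this by suppressing the organism. In a small home, a few miscalls could change the ranking.

The evidence is limited and the error rate unknown, so no correction factor exists. Thaw the positives and obtain carbapenem and ceftazidime-avibactam MICs plus carbapenemase PCR. Count resistant isolates with MBL genes as confirmed.

For the remainder, run imipenem and imipenem-relebactam mCIMs with serine and MBL controls. Protection by relebactam supports a serine enzyme. Sequence whatever stays unexplained. Do not exclude isolates by species, since *C. sedlakii* can acquire MBLs, or by susceptibility and negative PCR, since that can discard IMP-27 producers.

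Meanwhile, report a range from confirmed carriers ÷ residents screened to (confirmed + unresolved carriers) ÷ residents screened. Unresolved residents should remain on precautions.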